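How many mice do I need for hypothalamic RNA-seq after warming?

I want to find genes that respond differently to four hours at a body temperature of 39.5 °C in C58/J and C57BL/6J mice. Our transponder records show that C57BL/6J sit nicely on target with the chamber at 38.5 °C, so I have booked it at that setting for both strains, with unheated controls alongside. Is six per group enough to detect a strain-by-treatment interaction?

Find a separate chamber setting for C58/J before choosing a sample size. Although cooler at rest, they pass 40 °C at your setting and need air about 5 °C cooler. Your interaction would confound strain with heat dose, however many mice you sequenced.

Pilot two or three implanted C58/J at 33.5 °C, reading every five minutes until stable. Add 0.5–1 °C only after a plateau below target. Turn down near 40 °C, and remove and cool any mouse that is distressed or reaches 40.5 °C. Proceed once each holds 39–40 °C for four hours.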